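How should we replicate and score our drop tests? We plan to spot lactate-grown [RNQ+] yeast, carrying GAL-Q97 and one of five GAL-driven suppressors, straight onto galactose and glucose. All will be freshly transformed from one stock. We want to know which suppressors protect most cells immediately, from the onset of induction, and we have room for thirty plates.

Best answer. You are turning on a threat and its countermeasure at once, which penalizes any countermeasure that needs time. With Q97, even Hsp104 can give scattered colonies this way, despite rescuing evenly after overnight galactose, probably through gradual Rnq1 seed loss.

That creates a false negative only if delayed rescue counts as success. You are asking about immediate protection, so a suppressor that acts too late for most cells is correctly scored as lacking it.

Spot directly, as planned. Use, say, three independent transformants per construct, equalize densities, and put a tenfold series of empty vector on every plate. Check loading on glucose, and score reproducible, uniform growth beyond vector on galactose.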